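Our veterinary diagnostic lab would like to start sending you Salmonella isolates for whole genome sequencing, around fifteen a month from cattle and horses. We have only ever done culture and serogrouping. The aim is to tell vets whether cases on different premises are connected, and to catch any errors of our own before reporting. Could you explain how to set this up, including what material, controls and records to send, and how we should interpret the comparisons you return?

Start with a pilot of about ten isolates, including a known linked pair and a blind duplicate, then send batches fortnightly. Agree turnaround and urgent submissions with us beforehand.

Send pure cultures grown from single colonies on nutrient agar slopes, normally packed as UN3373 Category B, after confirming with your courier. Keep duplicates in 15 to 20% glycerol at minus 80°C, and retain the original specimens where possible.

Include every Salmonella control or proficiency strain you hold, and log when each is used, so we can investigate possible carryover. Run a negative enrichment control with each culture batch, and send any Salmonella it grows. Records should give isolate ID, animal, species, premises, specimen, serogroup, collection and processing dates, operator, and any movements, hospital stays, shared feed or live Salmonella vaccination.

As a rough guide, isolates within five SNPs or core genome alleles suggest a recent common source, six to twenty need context, and larger distances argue against a recent link. Uniform serovars such as Dublin can match closely without direct contact, so tell vets a match supports a connection but doesn't establish who infected whom.

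Hold the sequencing report if an isolate matches your control, contradicts your serogroup, or matches an unrelated case processed alongside it. Reculture the original specimen or, preferably, resample, giving the vet a provisional result meanwhile. Descendants of the common Typhimurium control ATCC 14028 also occur in livestock and can match lab stocks exactly, so don't dismiss a case or link premises on that match alone.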